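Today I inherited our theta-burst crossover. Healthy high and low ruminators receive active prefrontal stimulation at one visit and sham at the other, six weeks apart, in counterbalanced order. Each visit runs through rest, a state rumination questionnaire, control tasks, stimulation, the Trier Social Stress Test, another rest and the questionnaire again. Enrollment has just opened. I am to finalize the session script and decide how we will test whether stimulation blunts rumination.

I must add a rumination rating immediately before the stressor, then check each visit and trait group against both baselines. The resting one stays because it matches the post-stress rest.

Against that early rating, I should expect only a few percent to increase reliably at visit two, even with heart rate and distress rising. Perhaps a third of high ruminators will decrease. However, scores can drop before the stressor and conceal a rise. That is unconfirmed for second visits alone, so I need our own measurements.

I will compute (post − pre) / (SD × √(2 × (1 − r))) from the baseline SD and scale reliability r, with one denominator for both visits. Values above 1.96, below −1.96 and in between get separate counts. If increases hover near the chance rate of 2.5% and the mean does not rise against either baseline, visit two says little about prevention.

I will also compare baselines for anticipation, plot scores by visit, model treatment order, and prespecify a first-visit group comparison with recalculated power.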